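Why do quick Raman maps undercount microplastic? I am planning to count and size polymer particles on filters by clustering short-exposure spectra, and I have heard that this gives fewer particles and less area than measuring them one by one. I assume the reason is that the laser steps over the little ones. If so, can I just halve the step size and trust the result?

First compare your map with an independent count on a few of your own uncrowded fields. Overlay it on an optical image, take a 20-second spectrum near the centre of every visible particle, and look for confirmed polymer that the map leaves unassigned, shrinks or splits. Experience is mixed across labs, so the size of the problem on your instrument and samples has to be measured.

The effect does occur. For polylactide, 10 µm steps and half-second exposures can lose around half the particles and much of the area. The reason is less firmly established. Your explanation is possible, though I would lean towards spectra being too weak to classify, particularly at the edges. If that is right, halving the step would quadruple the number of spectra while leaving each just as weak.

Here is how to make the independent count.

1. Keep the filter sparse and flat, since optical counting reads low when particles touch.

2. Photograph it in darkfield, with your smallest target covering more than 50 pixels. At 2 µm per pixel, that is a round particle about 16 µm wide.

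3. Run two passes of an adaptive Gaussian threshold, using windows above 49 pixels for large objects and above 9 for small ones, adjusted for your resolution. Expect more real particles than with global Otsu thresholding, and more false positives.

4. Tune against hand-marked images for count, area and Feret diameters, treating the areas as estimates.

5. Match each long spectrum against a library. For polylactide, four 5-second accumulations at 3 mW work with a 532 nm laser and a 20× objective. Report anything unmatched as unidentified.

If you are obliged to map, finer steps or longer exposures might recover some of the loss, but repeat the comparison after changing them. Otherwise, keep your present map if it agrees well enough for your question, and move to optical targeting if it falls short.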